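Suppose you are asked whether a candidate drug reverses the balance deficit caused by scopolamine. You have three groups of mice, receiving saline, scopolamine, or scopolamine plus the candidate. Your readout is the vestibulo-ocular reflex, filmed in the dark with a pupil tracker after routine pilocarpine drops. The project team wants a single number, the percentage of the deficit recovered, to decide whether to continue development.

That percentage depends on tracking the eyes that will be hardest to track. Why? Pilocarpine narrows the pupil through muscarinic receptors, and you have just blocked them in two groups. If your candidate merely makes those huge pupils easier to follow, it could appear to change the reflex.

You might suggest carbachol, but it needs those receptors too. Think about the other iris muscle. Noradrenaline drives the dilator, and brimonidine turns down its release. So you apply brimonidine 0.2%/timolol 0.5% at injection and pilocarpine about five minutes later. And you do so in all three groups, baselines included, because the saline animals define full recovery.

Treat that timing as a first guess. The case for the combination is practical experience at 0.3 mg/kg scopolamine, so try it in darkness beforehand and find the lowest effective dose. Check for drowsiness, which lowers gain, and calibrate for pupil size. Only then should you divide eye amplitude by table amplitude and ask how much of the lost gain has returned.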